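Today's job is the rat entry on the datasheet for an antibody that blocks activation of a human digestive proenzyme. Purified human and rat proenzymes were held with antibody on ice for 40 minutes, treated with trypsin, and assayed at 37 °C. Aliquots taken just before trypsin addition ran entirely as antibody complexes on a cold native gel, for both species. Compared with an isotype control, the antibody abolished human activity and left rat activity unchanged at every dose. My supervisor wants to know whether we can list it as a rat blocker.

The deciding step is to check how much rat proenzyme was bound when the trypsin went in, and the gel says all of it was. I can read the activity data in the usual way.

A negative result after ice misleads when an ortholog binds so slowly that it is still largely free as activation begins. The activator then gets there first, and the remedy is to pre-incubate at assay temperature. Here the complex had already formed in the cold, so a warm pre-incubation has no unfinished binding to complete. I see no reason to add one.

I'll subtract the no-trypsin background, express each rate relative to the isotype control for that species, and plot activity against dose. The gel goes beside the plot, since binding a protein and blocking its activation are separate claims.

My answer is that we should not list it as a rat blocker. The entry will read: "Binds the rat proenzyme, but does not inhibit its activation at the doses tested (40 minutes on ice, assay at 37 °C)."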